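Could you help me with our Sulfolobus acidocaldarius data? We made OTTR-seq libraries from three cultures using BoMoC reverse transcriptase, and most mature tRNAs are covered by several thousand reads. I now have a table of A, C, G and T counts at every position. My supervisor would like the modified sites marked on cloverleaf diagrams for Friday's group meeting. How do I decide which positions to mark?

Set your misincorporation cutoff by reference base: above 10% for G or C, and above 5% for A or U. Apparently unmodified G and C often exceed 5% in these libraries, so using 5% throughout would litter your diagrams with false marks.

Also require Benjamini–Hochberg adjusted p < 0.05 against the 75th percentile of that base's rates. This test cannot replace the cutoffs, because noisy unmodified sites pass it at your depth. Shade weaker significant sites as moderate-confidence. The cutoffs are empirical, so plot each base's background to check them.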